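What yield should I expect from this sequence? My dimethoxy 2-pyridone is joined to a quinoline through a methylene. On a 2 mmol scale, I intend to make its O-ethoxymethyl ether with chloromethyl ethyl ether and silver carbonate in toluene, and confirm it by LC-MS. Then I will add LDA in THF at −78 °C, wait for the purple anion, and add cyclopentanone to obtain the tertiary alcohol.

Any estimate depends on your first step choosing correctly between two atoms, on the strength of experience with other electrophiles. That experience can mislead when the bond forms in a different way, and weighing the molecule cannot reveal the mistake.

In your case, simple halides with silver favour oxygen, but a chloromethyl ether can go wholly to nitrogen, probably because it reacts more like an oxocarbenium ion. So you may well get no alcohol at all. The N-protected compound turns wine-purple with LDA yet can fail to add, presumably because its anion is too stabilised, and you would be tempted to blame the ketone.

Drop both the silver and the toluene, as low polarity also favours nitrogen. Try DIPEA (2 equivalents) and the carcinogenic chloromethyl ether (3 equivalents) in dry DMF, in the hood, for 3 hours at room temperature. About 4:1 O:N is a reasonable hope, though precedent is sparse. Isolate the isomer whose protecting-group methylene carbon is near 91 ppm, rejecting any at 71–78 ppm. Give it 1.2 equivalents of LDA for 90 minutes at −78 °C, then the ketone for 5 hours. With that isomer, something around 60% is plausible.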